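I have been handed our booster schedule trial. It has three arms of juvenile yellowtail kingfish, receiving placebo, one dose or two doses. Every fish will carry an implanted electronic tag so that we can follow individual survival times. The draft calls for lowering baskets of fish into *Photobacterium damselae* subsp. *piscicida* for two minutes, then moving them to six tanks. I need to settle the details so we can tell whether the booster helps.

Survival curves will only separate if enough placebo fish become ill. This organism seems to cross intact kingfish skin poorly, so a short dip gives low, irregular mortality even at 10⁷ CFU/mL. Adjusting the dose is unlikely to help until I provide a uniform entry site.

I will get approval for one 1–2 mm scalpel cut on the tail, made under anesthesia by a blinded operator immediately before dipping. Tags must go in two to three weeks earlier so those wounds close.

Support for the cut is limited, so three weeks ahead I will try tenfold steps from 10⁴ to 10⁷ CFU/mL, using about 20 cut, unvaccinated fish per dose across two tanks, plus intact fish. I want mortality rising with dose, and will take the concentration giving 60–80%.

All arms can share every tank equally, because uninjured fish seldom catch this from neighbors. Cut fish given sterile baths, housed both with them and on separate water, will check that assumption for wounded animals. My report must say that cutting may hide protection acting in the skin.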